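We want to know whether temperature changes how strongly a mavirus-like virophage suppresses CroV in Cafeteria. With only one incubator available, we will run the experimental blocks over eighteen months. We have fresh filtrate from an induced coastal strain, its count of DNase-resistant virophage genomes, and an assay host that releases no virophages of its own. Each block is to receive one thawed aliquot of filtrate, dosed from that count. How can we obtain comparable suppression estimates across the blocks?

Store the virophage inside cloned, frozen host cells, and prepare fresh inoculum for every block.

The reason follows from what qPCR counts. Infectious dose equals G × f, where G is genomes added and f is the infectious fraction. Even fresh, f may be only 0.1–0.2. Freezing reportedly takes f to zero, although the DNA remains detectable, so dead inoculum would look like absent suppression. That report lacks supporting measurements, but you can check by growing fresh and thawed portions with CroV. Reinducing the coastal strain could change the variant mixture between blocks.

An integrated genome, however, survives with its cell. If integrations are independent and average m per genome, the carrier fraction is 1 − e^(−m). For m = 0.1–0.3, about 10–26% of cells are carriers, and most hold one copy. This leads to the procedure.

1. Filter twice at 0.22 µm, and inoculate the assay host at several doses without CroV.
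2. Passage 1 ml into 20 ml on alternate days for a week.
3. Measure polymerase B in washed cells. Calculate m = 2^(−ΔΔCt) against a host gene and a one-copy calibrator, or use standard curves.
4. From a culture with m = 0.1–0.3, seed several plates at 0.3 cells per 200 µl well. Screen by qPCR a week later.
5. Freeze carriers and unmodified host by a tested protocol. Keep CroV at 4 °C, renewing it every few months.
6. Before each block, expand the same clone to 7 × 10⁵ cells/ml and add CroV at a multiplicity of 0.01–0.1. After at least 90% die, filter twice and count DNase-resistant genomes.
7. Amplify once in unmodified host, using multiplicities of at most 0.01 for virophage and 0.1 for CroV. Harvest likewise, refrigerate, and use within two weeks.

First verify recovery in replicate, with CroV-infected unmodified host as a negative control. Confirm CroV dependence and sequence the product. Your temperature comparison will then describe that one variant.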